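How can something abundant be counted as zero? Oceanographers spot Richelia, a microbe living inside diatoms, by its orange glow. In certain blooms it shines red instead, for reasons unknown, and blends in with its host's chloroplasts. Inhabited cells pass for vacant ones.

Software can be just as blind. A standard database search can overlook the gene ail in Yersinia enterocolitica bacteria that carry it, probably because its reference copy is too dissimilar. Both searches work from a description that fits only some of their quarry.

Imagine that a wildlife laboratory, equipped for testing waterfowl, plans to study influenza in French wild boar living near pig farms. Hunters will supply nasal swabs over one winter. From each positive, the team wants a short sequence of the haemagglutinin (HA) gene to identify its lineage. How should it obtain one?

Here the description is written in primers, the short DNA pieces that must bind before a gene can be copied. Borrow the waterfowl primers, and pig-derived viruses could vanish like red Richelia, hiding links to the farms.

For boar, that is only a suspicion. In European domestic pigs, however, bird-validated "universal" HA primers can fail on most swabs, even virus-rich ones, probably because they bind poorly. Sparse evidence suggests that a tailored mixture lifts cumulative success from about 15% to 75%.

Rather than seeking another catch-all pair, the team should mix one pair per regional swine lineage, each copying 180–230 bases across HA's cleavage site, at 0.2 µM per primer. It should then try the mixture beside the waterfowl pair on known lineages and the first boar positives.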